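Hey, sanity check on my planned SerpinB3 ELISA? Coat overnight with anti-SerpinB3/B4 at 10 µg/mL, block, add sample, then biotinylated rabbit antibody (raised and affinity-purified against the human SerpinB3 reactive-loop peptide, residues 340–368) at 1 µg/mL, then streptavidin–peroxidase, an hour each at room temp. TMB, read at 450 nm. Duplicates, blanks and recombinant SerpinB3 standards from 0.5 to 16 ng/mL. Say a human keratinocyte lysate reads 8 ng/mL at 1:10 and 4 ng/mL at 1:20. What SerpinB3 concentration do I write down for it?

I'll take the arithmetic first. Eight times ten and four times twenty both give 80 ng/mL, and both readings sit comfortably inside the standards. Their agreement argues against appreciable matrix interference or a hook effect.

My main question is SerpinB4. Keratinocytes can make it, the capture antibody binds it, and it would dilute in step with B3, so specificity rests on the detector. The proteins are about 92% identical, but the reactive loop is where they differ most, which makes it the right region to target. The peptide does include shared flanking residues, and affinity purification would retain antibodies against those, so some cross-reaction is possible. How much would matter? As a rough illustration, equal amounts of B4 detected at 10% efficiency would inflate the result by only 10%. A large error needs strong recognition of the shared residues together with plentiful B4. In unstimulated keratinocytes I would expect B3 to be at least as abundant, although inflammatory cytokines can raise B4 considerably. Competition for capture seems minor, given a 10 µg/mL coat and antigen in the ng/mL range.

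I also wonder about the state of the loop, since cleaved or protease-bound SerpinB3 may be detected poorly. A substantial share would have to be cleaved to shift the answer. SerpinB3 is mostly cytosolic and its target cathepsins are mostly lysosomal, so in a cold, near-neutral lysate with protease inhibitors I would expect most of it to stay intact.

I would write down 80 ng/mL SerpinB3 in the undiluted lysate, measured against recombinant SerpinB3, and normalise to total protein when comparing lysates. If the detector's selectivity hasn't already been established, I would include recombinant B4 on the first plate to put a number on it, particularly before using cytokine-treated cells.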